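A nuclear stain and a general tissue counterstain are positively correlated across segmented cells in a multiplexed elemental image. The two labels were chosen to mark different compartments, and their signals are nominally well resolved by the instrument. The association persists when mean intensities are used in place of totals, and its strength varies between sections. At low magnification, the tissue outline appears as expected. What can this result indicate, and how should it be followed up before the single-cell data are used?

Most likely this is expected shared variation. General counterstains also bind nuclear material, and both signals rise with the amount of tissue in each pixel. Using means removes the direct effect of cell area, but leaves differences in thickness and density.

I would check the following in order:

1. Inspect both raw channels at cellular resolution with masks overlaid. Counterstain within nuclei suggests ordinary co-staining, which usually needs no fix.
2. Look for shared bright specks, which suggest precipitate. Silver nitrate applied after an iridium intercalator can form flakes containing both metals, even when the outline looks normal. Dropping the silver channel leaves false nuclear signal, so mask the flakes, resegment and omit silver next time.
3. Map the cells that are high in both. Patches, folds or edges suggest thickness or staining variation, especially if other channels rise too. Exclude clear artifacts.
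4. Compare nuclear and cytoplasmic measurements within each section and cell type. Masks containing empty space lower both means together and need resegmenting.
5. If the cause remains unclear, image serial sections with each stain alone and both together. Signal in the omitted label's channel, above an unstained control, indicates contamination or interference. Counterstain that reproduces nuclear detail on its own indicates real binding. Specks only with both suggest co-precipitation.

If nuclei are crisp, shared specks are absent, masks fit and marker patterns are sensible, go ahead with the data. Leave both stains out of clustering, avoid normalizing to either by default, and confirm that the clusters do not simply follow section or stain intensity.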